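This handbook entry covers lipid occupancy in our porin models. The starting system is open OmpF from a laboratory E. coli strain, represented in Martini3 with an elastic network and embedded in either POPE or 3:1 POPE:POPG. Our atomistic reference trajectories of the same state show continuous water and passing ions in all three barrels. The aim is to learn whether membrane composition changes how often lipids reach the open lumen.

Run the ordinary solvated comparison. An additional water-excluded condition matters when a pore dewets atomistically but stays wet in Martini3, since hydration can then govern both lipid entry and its dependence on composition. Our reference barrels remain full of water, so a wet model represents the intended state.

1. Build both membranes with the same network, salt and temperature, so that only composition differs.
2. Collect tens of microseconds per membrane across independent builds, because lipid entry can be rare and neighbouring frames are correlated.
3. Count water in a fixed region of each lumen. Multiply beads by four and compare with the reference, to confirm that the coarse model is properly filled.
4. Count headgroup beads, tail beads and distinct lipids separately, because a few headgroups at the mouth do not amount to block.
5. Report the difference with errors calculated between builds, since barrels in one trimer share a membrane and are not independent replicas.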